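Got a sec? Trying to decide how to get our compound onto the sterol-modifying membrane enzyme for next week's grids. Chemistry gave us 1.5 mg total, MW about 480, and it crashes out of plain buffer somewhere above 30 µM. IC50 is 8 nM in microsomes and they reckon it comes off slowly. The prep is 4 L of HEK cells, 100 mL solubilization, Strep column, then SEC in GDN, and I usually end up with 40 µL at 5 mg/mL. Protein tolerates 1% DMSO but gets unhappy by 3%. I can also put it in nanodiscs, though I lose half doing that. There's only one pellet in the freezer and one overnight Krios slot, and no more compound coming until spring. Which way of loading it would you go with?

I'd keep it at 5 µM from solubilization through SEC, dose the purified protein again, and stay in GDN. A tight, slow binder loads well while the enzyme is dilute. Your final sample is about 100 µM, assuming 50 kDa, so loading only after concentrating means exceeding the compound's buffer solubility.

You have enough, since 1.5 mg is 3.1 µmol, or about 310 µL at 10 mM in DMSO. Dosing 100 mL of solubilization, 50 mL of Strep wash and elution, and 100 mL of SEC buffer takes 125 µL. That's only 0.05% DMSO and leaves 60% of your stock to freeze in aliquots.

Add the solubilization share to the homogenate 30 minutes before the detergent, so it can bind in the membrane, where you know it works. Include any cofactor the inhibition depends on. For the other buffers, add detergent first, then compound while stirring, preferably in glass. Equilibrate the SEC column in plain GDN buffer and switch to compound for the last column volume or so before injecting.

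Bring the dilute SEC pool to 10 to 20 µM, at least twice the protein concentration, and leave it for two hours on ice. After concentrating, add 0.4 µL of 2 mM stock to your 40 µL, giving another 20 µM at about 1% DMSO. Leave it for 30 to 60 minutes on ice, spin hard for ten minutes and freeze. Check whether the compound absorbs at 280 nm before trusting your protein reading, and screen grids ahead of the Krios slot if you can.

If you must save nearly all the compound, keep just the doses after SEC. Slow release in microsomes may not hold in detergent, so an early dose alone can leave the site empty. Retention and loading in detergent both vary between proteins, so check a little of the pool by thermal shift, with and without compound, if you go that way. I'd only accept the nanodisc losses if you already know the enzyme is inactive or makes poor grids in GDN.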